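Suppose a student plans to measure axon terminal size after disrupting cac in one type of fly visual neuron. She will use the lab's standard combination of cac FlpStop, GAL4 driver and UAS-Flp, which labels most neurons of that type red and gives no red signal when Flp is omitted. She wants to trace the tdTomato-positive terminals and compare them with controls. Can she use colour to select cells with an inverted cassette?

Yes, and the reasoning starts from what produces the colour. A cell becomes red when its cassette has inverted and GAL4 drives the reporter. Failure of either step gives darkness, so a dark cell is ambiguous. That matters for untried pairings and for ones that stay dark, such as Gad1 or VGlut alleles in adult Mi1 neurons. A dark pairing calls for a pan-neuronal cross to ask whether the allele can label anything.

Her combination already labels most of the target cells. Both steps therefore work at this locus in this cell type, and a broader driver would answer a settled question.

The remaining way to misread a red cell would be reporter expression without Flp, which her dark no-Flp control excludes. Neither failed inversion nor failed expression can create a false red cell. Red therefore implies an inverted cassette.

She should skip the extra cross, trace the red terminals, and compare them with controls of the same age and cell type, treating each fly as a replicate.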